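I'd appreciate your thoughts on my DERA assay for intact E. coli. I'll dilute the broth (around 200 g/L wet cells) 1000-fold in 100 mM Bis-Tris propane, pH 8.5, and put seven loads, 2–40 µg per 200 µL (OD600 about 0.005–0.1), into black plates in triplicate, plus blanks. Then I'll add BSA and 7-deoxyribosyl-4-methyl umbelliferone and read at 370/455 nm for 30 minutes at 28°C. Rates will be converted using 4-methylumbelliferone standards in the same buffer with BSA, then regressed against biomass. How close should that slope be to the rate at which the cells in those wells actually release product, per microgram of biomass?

Let's start with what the cells do besides supply enzyme. They scatter light, and our standards contain no cells, so heavier loads could read differently and bend the regression. At an OD600 of 0.1, attenuation at 370 and 455 nm is somewhat greater than at 600 nm, but the liquid is only about 6 mm deep and most scattered light continues forward. It can still excite product or reach the detector. We would expect roughly a few percent error, perhaps approaching ten at the highest load. Steady autofluorescence and stray light add an offset that disappears when we calculate rates.

Could the cells hide product? Forty micrograms of wet biomass occupies roughly 0.04 µL, or 0.02% of the well. Even hundredfold accumulation would put only about 2% of the dye inside, and it would still fluoresce there. The broth is diluted at least a thousandfold, so its colour and acidity can hardly compete with 100 mM buffer.

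Next we have the BSA and buffer. BSA promotes the elimination that frees methylumbelliferone after aldol cleavage, and it can also bind the dye. The pH sets the proportion of brightly fluorescent anion. Our standards share both influences, as well as any plate effects when read at the same volume and temperature. Cell-independent substrate breakdown appears in the blanks and the regression intercept. The elimination may cause a short initial lag, so we should use the linear part of each trace. The cell envelope may limit substrate entry, and alkaline buffer may alter its permeability, but those affect the actual release rate, which is what you asked about.

We should therefore get a slope close to the true product release rate per microgram of wet biomass in those wells, with optical bias of roughly 5–10% at most and probably less. No scattering correction should be needed.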